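Material that a reagent cannot reach goes unmeasured, so samples that resist entry seem to contain less. Cellulose analysis offers an example. An hour in strong acid prepares fine powders for conversion to sugar, but some coarse grades remain partly undissolved, probably because acid advances slowly through them. Their glucose is underestimated, although every powder received identical treatment.

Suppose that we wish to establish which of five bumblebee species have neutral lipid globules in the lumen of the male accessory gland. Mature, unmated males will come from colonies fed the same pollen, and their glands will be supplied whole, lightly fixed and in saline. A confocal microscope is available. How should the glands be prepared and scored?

Again, one procedure must reach the interior of several different materials, and will shortchange the least penetrable. A lipid dye faces the gland wall as the acid faces a compact particle, so a bee with globules might be listed as lacking them. This is only a suspicion in bees, but in Drosophila a fixed gland can exclude dye while related species stain well.

Milling would destroy the structures and detergent could extract them, so open the tissue gently. Begin with whole glands in LipidTox at 1:50 for an hour, and treat every negative as unknown, regardless of replication. For those species, puncture further glands and restain beside a punctured positive species, checking that the contents remain. Score absence only if exposed secretion stays dark with this and a chemically different dye, and label-free imaging shows no comparable globules.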